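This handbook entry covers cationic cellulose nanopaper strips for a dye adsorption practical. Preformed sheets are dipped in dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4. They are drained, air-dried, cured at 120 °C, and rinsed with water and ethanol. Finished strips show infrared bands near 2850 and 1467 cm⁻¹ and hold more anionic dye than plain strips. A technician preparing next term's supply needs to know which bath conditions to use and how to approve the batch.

Keep the bath at pH 4. Acidic treatment causes trouble when cellulose is washed before drying and curing, because the silane, probably still uncondensed, leaves in the wash. That sequence calls for about a day near pH 8. These sheets reach the oven before their first rinse, so the silane is still present when heat fixes it. The usual procedure applies.

1. Prepare fresh bath at the established concentration in a fume hood, and adjust it to pH 4 with acetic acid. Mild acid promotes hydrolysis while keeping condensation slow.
2. Stir for the usual hydrolysis time. This allows reactive silanols to form before the paper goes in.
3. Immerse each sheet for the same length of time and drain it evenly. The liquid it carries largely determines its dose. Pass a few sheets through a bath without silane to serve as blanks.
4. Air-dry the sheets in the hood without rinsing them. Evaporation leaves the silane on the cellulose and removes flammable methanol before heating.
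5. Cure at 120 °C for the established time. Heat drives off water and condenses the silanols.
6. Rinse with water and then ethanol, and dry again. This removes loose reagent that would otherwise enter the students' dye solutions.
7. Compare rinsed strips with the blanks. Approve the batch if both alkyl bands and dye uptake are clearly stronger. This demonstrates retention, although it does not prove covalent attachment to cellulose.

Raising the pH would encourage silane particles to form in the bath, and the existing spectra already show that the coating survives rinsing. Review the conditions if anyone moves a rinse ahead of the oven.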